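Any surface chemist might expect rising sulfur to mean that more thiol has been grafted onto a chitosan film. With ultrathin films on gold, however, concentrated reagent leaves much of its sulfur on the metal, probably by pushing the film off.

Similarly, a geneticist reads the glow of stained RPA, a protein that binds single DNA strands, as a measure of DNA trimming in yeast. But it also gathers in unexplained clumps that need no trimming. In each case, one signal has two sources and only one gets the credit.

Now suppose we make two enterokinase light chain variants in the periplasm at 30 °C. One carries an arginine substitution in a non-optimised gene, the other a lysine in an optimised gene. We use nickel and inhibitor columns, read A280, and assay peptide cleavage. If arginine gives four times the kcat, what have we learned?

Again we assign a whole signal to one source, which overcounts it if there is a second. Impaired enzyme probably contributes here, like the sulfur on gold or the clumps. But this signal goes underneath the fraction, so kcat errs downward, and lysine might be condemned unfairly.

We have learned nothing certain about the residue. Codon usage, like expression temperature, can move an identical protein's apparent kcat severalfold, and selecting for inhibitor binding doesn't prevent it. Keep the common temperature, place both substitutions in one gene background, and accept only a difference exceeding the scatter between independent preparations.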